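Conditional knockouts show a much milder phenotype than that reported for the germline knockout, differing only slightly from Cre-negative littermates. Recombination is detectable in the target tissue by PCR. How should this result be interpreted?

The likeliest explanation is incomplete deletion, so the result does not yet show that the gene is unimportant in that tissue. PCR can detect recombination in a small minority of cells, while the remainder preserve function or outgrow the knockouts.

Measure loss of the intact floxed allele by qPCR or digital PCR in sorted target cells, and confirm protein loss by western or staining. If deletion is partial, use flox/null animals, which need only one recombination event per cell, or a stronger driver. If DNA deletion is efficient but protein persists, allow longer for turnover and check for a truncated product by sequencing the transcript.

If the protein is gone, the germline phenotype probably depends on another cell type or on a stage before Cre becomes active. An earlier or broader driver tests this. Also compare phenotype and protein in Cre-negative floxed homozygotes with wild type, inducing the protein if it is scarce at rest. A loxP site or cassette occasionally disrupts splicing or transcription without Cre, which would leave the controls deficient and narrow the difference. If their protein is low, sequence the insertion junctions and include wild-type controls throughout.

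The most decisive fallback is to delete your own allele in the germline and examine homozygotes under the same conditions. A severe phenotype points to the extent, site or timing of conditional deletion. A mild one points to differences in allele design, strain background or housing. Before attributing the small remaining effect to the gene, include Cre-only controls and score the animals blind.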